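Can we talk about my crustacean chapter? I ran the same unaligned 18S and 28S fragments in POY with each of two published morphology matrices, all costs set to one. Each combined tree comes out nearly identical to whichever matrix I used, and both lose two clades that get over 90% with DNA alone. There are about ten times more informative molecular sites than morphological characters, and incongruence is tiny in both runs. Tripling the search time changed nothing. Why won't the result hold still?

Most likely the alignment is moving with the tree. POY chooses nucleotide homologies to suit each topology, so even under equal costs, unaligned fragments can accommodate either morphology matrix cheaply and hide real conflict. Your tenfold advantage and tiny incongruence are therefore misleading, and longer searches won't help.

1. Test this by scoring the unaligned DNA alone on the DNA tree and both combined trees. Nearly equal costs mean morphology needs only a few steps to decide the result.
2. Score morphology on those trees too. If the DNA penalty exceeds the morphological saving, the combined tree shouldn't win. Check for a stray character weight, which is separate from transformation costs, or unloaded fragments, then restart from the DNA tree.
3. Align to secondary structure, confirming stems by compensatory changes, and load confident regions as prealigned, gaps included, so morphology can't shift them. Optimize only the ambiguous regions, each as its own fragment. Keep non-homologous helices apart, coding a helix's presence or absence as one character.
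4. Check where the 90% came from. Resampling an implied alignment can inflate support, so reassess it on the fixed sites alone. If the clades vanish there, they depend on the alignment or the ambiguous regions.
5. Combine the constrained data with each matrix, with and without ambiguous regions, which morphology can still influence, and remeasure incongruence. If the two clades return or conflict rises, flexible alignment was hiding the disagreement. Don't prefer your original trees for being shorter, since freer alignment naturally lowers cost.

For the chapter, I'd show the separate and combined trees with Bremer support, identify the characters on which the matrices disagree, and treat nodes that still switch as unresolved. Stability doesn't prove accuracy, since any structural misalignments are now fixed too.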